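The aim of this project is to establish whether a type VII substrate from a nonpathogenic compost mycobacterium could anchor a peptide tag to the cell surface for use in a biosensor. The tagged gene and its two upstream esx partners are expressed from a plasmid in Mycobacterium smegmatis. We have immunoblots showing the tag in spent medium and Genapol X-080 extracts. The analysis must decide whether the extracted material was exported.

The primary comparison will be between the full construct and one lacking both esx genes, with the promoter and the substrate's ribosome-binding site, coding region, motif and tag preserved. A motif point mutant will not define background, because it can lose release into the medium while retaining an essentially normal extract band. The deletion can eliminate both.

Whole cells, medium, extract and extracted pellet will be blotted for each strain. Because the supporting evidence is qualitative and concerns one protein, the control must meet three criteria.

1. Cells must contain enough substrate for an empty extract to be informative, although accumulation is not required.
2. Substrate must be undetectable in both extract and medium. Empty medium alone will not count.
3. A cytoplasmic marker must show no appreciable lysis, and a native surface protein must remain extractable.

If all three hold, we will score the extract signal as export-dependent. Persistent signal will prompt testing of a secretion system mutant, since it could reflect chromosomal esx compensation, pair-independent export or nonspecific extraction. We will call the tag accessible only if intact cells also immunostain.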